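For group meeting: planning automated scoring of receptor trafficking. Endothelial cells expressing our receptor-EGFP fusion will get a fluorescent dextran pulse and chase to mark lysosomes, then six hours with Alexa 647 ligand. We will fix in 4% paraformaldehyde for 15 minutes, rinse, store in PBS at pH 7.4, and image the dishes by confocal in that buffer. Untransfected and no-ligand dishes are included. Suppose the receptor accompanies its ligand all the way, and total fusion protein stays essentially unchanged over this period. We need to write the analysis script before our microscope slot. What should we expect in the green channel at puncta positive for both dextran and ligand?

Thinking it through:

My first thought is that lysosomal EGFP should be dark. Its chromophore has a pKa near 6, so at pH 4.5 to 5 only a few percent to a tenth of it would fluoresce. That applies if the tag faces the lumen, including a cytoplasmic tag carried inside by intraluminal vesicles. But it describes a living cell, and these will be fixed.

Is fixation enough to bring the signal back? With the pumps stopped and neutral buffer outside, it would be natural to think so, but the plan has no permeabilization step and nothing that tests recovery.

What happens was observed experimentally and could not be predicted from the pKa. In fixed endothelial cells kept in neutral buffer, lysosomal receptor GFP can remain undetectable, while cells permeabilized with saponin show it with the ligand in late endosomes and lysosomes. Lingering acidity is a plausible guess at the cause, but it is unproven, and the effect of longer storage is unknown. The evidence is qualitative and limited to one receptor, so I cannot give a fraction for the signal that survives.

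I would therefore expect little or no green at the double positive puncta, despite delivery. Unchanged total protein does not alter this, since a tag can be intact and dark. Missing green would establish neither recycling nor degradation.

I would segment on dextran, classify by ligand, and record green as a continuous measurement without requiring it for inclusion. Using fixable dextran, I would also give matched fixed dishes 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature and image them at the same settings. Receptor arrival should be scored in that permeabilized set, against its own dishes without ligand.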